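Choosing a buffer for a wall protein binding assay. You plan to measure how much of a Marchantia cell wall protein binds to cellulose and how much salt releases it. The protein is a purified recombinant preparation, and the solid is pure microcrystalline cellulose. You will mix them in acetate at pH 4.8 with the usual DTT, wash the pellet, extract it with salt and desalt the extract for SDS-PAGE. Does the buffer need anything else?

No change is needed. Acidic buffer, DTT and salt extraction do feature in a troublesome preparation, but that one starts from plant tissue. Wall extracts from five-week-old Marchantia thallus tips at pH 4.6 turn dark brown to nearly black despite DTT, and a 10DG desalting column leaves the color in. The probable cause is oxidation of phenolics retained in the walls. For tissue that darkens like this, the thing to try is grinding with 10 mM TCEP, 20 mM DTT and polyvinylpolypyrrolidone (PVPP), beside a grind without TCEP and with the pH checked.

Your tubes will hold one purified protein and pure cellulose. No thallus is being ground, so none of the tissue's other contents enter the assay. The protein's Marchantia origin does not bring them along.

Include a tube without cellulose to reveal any protein that pellets by itself, and save the unbound fraction and washes for the gel. Then bind, wash, extract and desalt in your usual buffer.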